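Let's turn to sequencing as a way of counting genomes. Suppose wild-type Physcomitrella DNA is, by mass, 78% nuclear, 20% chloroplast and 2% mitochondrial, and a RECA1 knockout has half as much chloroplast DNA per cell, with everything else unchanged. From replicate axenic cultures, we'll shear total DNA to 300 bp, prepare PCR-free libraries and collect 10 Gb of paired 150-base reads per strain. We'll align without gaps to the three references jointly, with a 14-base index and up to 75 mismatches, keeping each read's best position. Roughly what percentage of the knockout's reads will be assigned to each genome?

The allowance of 75 mismatches stands out, since it lets half a read disagree with the reference. Could that send reads to the wrong genome? We keep only the best position, and a read's true origin will usually match with zero to two mismatches. An unrelated position will have roughly 100, even with a matching seed, so relaxing the limit does not help it win. Axenic cultures also leave us few foreign reads to force into place. Organellar sequence copied into the nucleus can produce ties, but only where the copies remain essentially identical, and a stricter limit would not resolve those.

We can therefore take read share as mass share. Starting from 100 units of wild-type DNA, the knockout retains 78 nuclear units, 10 chloroplast units and 2 mitochondrial units, making 90. Dividing by that total, we expect about **87% nuclear, 11% chloroplast and 2.2% mitochondrial** reads. The nuclear and mitochondrial shares rise only because the total has shrunk, while the chloroplast-to-nuclear ratio falls from 0.26 to 0.13, recovering the twofold loss.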